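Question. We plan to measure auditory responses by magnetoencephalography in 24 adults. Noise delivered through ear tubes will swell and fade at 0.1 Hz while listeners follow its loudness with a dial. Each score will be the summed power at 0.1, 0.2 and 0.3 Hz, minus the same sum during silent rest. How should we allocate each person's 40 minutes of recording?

Model answer. The allocation depends on whether the blank contains everything except the target. Whatever it lacks survives subtraction and is credited to the target, however many replicates are collected. When digested food is fermented with gut bacteria, for instance, acids arriving with the food are missing from a water control and get counted as bacterial products.

Silent rest lacks the dial task, which repeats with the sound, so the score may exaggerate the auditory response. In EEG, continuous rating can add peaks at 0.2 and 0.3 Hz while barely changing 0.1 Hz. For magnetic recordings this is a suspicion, which the schedule should test.

Give about 20 minutes each to identical sounds with and without rating. Remove brief, repeating evoked responses from both in the same way, since these can imitate a slow oscillation, and compare the conditions at each frequency. Score 0.1 Hz alone against its neighbouring bins, adding a harmonic only if it persists without rating and estimating it from those runs. If the cleaned fundamental fails to exceed its neighbours across listeners, or its phase is no more consistent than chance, report no reliable response.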